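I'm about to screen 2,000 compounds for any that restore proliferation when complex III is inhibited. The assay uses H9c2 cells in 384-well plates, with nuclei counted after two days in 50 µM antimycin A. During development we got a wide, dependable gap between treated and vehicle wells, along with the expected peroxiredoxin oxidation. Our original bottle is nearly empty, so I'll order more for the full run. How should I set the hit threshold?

A gap like yours arises from everything in the bottle, and antimycin is a variable fermentation mixture. Another lot may give the same oxidation yet near-control growth, leaving nothing to rescue. Before setting a threshold, reserve your remaining powder and pilot it against two other lots, covering two suppliers, on shared plates with vehicle. Compare nuclear counts lot by lot and confirm sustained respiratory inhibition. Proceed if all arrest the cells. If a fully inhibiting lot allows growth, redesign the assay, because hits might merely counter your first bottle's peculiarities.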